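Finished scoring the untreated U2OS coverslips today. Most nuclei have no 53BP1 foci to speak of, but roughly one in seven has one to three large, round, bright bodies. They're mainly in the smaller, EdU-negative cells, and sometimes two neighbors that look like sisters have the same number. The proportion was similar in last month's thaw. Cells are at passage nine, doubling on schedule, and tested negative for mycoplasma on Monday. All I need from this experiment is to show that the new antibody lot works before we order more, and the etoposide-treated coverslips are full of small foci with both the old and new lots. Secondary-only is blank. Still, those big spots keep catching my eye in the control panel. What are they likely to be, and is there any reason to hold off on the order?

They're almost certainly 53BP1 nuclear bodies, a normal feature of U2OS cells, and there's no reason to hold off on the order.

These bodies form when stretches of DNA that didn't finish replicating, often at fragile sites, pass through mitosis. Each daughter packages the inherited damage in a large 53BP1 domain during G1 and resolves it in the next S phase. That explains why you see them in small, EdU-negative cells and in matching numbers between sisters. One nucleus in seven is unremarkable for this line, particularly with the same proportion in an earlier thaw.

The new lot has passed your test: it matches the old one after etoposide, and the secondary-only control is blank. Ask the supplier for that same lot number when you order.

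For the control panel, keep a representative field and mention the bodies in the legend. If you later quantify induced damage, score them separately by size, or use a threshold such as more than five foci per nucleus. Should anyone want confirmation, a cyclin A co-stain should place them mostly in negative nuclei, but you don't need it for this purchase. Do note today's frequency, since a clear rise is a handy warning of replication stress in future cultures.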